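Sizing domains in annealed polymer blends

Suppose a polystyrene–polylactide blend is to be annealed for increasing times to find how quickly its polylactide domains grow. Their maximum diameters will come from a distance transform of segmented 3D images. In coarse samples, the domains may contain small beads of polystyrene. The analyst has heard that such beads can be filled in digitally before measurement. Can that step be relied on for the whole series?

A distance map records how far each voxel lies from the nearest boundary of any kind, including the surface of an inclusion. Without correction, a spherical domain of diameter D containing a central bead of diameter d is reported as (D − d)/2. Even a tiny bead can thus halve the diameter in a perfectly segmented image and make growth appear to stall.

Filling is a reasonable thing to attempt, but it has to earn its place on the images at hand, since beads that intersect the image border are not enclosed and survive it.

First trace apparent beads through adjacent slices to distinguish them from connected strands. In a duplicate mask, relabel as polylactide every polystyrene island wholly enclosed in three dimensions, and recompute the distances for all annealing times. Then measure affected domains manually across their full width, with bead-free images as a control. Take phase fractions from the unaltered mask.

Use the filled series if it agrees with the manual check. Otherwise, report manual diameters for the affected domains, identified as approximate.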